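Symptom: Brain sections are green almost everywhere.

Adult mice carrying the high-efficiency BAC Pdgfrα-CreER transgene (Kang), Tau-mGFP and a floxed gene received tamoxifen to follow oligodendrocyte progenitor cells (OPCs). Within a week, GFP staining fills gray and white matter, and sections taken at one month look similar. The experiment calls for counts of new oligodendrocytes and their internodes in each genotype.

Remedy: Rebuild the tracing cross with the Rivers Pdgfrα-CreERT2 driver. Verify the stock's origin, as the two lines are easily confused.

Reason: Kang's specificity with Rosa26-YFP does not guarantee specificity with Tau-mGFP. Dropping to one tamoxifen dose is unlikely to clear the signal. Neuronal recombination is a possible but untested explanation, and the problem is not widely documented.

Verification: Stain pilot animals for GFP and PDGFRα on days 7 and 30, with vehicle-only and Cre-negative controls. Expand the colony only if single lineage cells can be distinguished. Green OPCs are expected, so score them separately from PDGFRα-negative cells with and without internodes. Compare genotypes only when similar fractions of their OPCs are labeled.

Follow-up: Rivers recombines around half of OPCs, so assess deletion independently of GFP and confirm findings, particularly negative ones, with Kang in the absence of Tau-mGFP. Supply EdU at 0.2 mg/mL in drinking water for about 24 days, starting on day 7. Once nearly all OPCs prove labeled, compare densities of cells positive for both EdU and CC1.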